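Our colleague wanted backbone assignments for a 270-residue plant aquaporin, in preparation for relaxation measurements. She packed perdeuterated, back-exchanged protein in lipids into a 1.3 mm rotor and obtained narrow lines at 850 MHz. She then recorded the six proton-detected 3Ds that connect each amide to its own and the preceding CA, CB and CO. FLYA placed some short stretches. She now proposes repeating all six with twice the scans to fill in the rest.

Review: More scans will help little if the peaks are already visible. These spectra group carbon shifts only through a shared amide peak. With 270 residues, many amides coincide even when lines are narrow, and each carbon shift fits several possible neighbors. Automation can stall at around a quarter of the sequence.

The time should go to one complete extra pair of experiments, which ideally would have been in the original booking. Either pair below may about double coverage, while piling on further spectra is likely to add little.

She should use her (H)CANH and short trials to estimate sensitivity and run times. If signal permits, she should record 4D (H)COCANH and (H)(CO)CACONH, possibly with nonuniform sampling. These attach the CO and CA of residues i and i−1, respectively, to amide i, so each link uses two carbons known to belong together. Her alternative is 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH, which give the preceding and following nitrogen without carbon matching.

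Next, she should define the pair in the FLYA library and submit all eight peak lists. Reasonable settings are tolerances of 0.07 ppm for protons and 0.4 ppm for heteronuclei, ten runs, a population of 50 and 15,000 iterations. She should keep shifts agreeing in at least 80% of runs, counting only stretches of two or more residues with at least two assigned backbone atoms apiece.

Rerunning with subsets of the lists will show whether coverage has leveled off. At that point she should extend by hand and inspect every automated stretch, preferably in the 4Ds, since a confident assignment can be wrong.

The expected gain rests on thin evidence, which does not establish that either pair is more efficient or that any standard spectrum is dispensable. Amides lost to motion or incomplete back-exchange, a real possibility in buried helices, will remain missing.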